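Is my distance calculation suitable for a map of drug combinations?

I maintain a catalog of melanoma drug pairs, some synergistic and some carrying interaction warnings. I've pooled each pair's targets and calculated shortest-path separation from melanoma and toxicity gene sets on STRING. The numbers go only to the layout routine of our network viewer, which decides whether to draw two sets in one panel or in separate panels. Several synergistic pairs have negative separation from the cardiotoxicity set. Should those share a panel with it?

A hasty answer would reject your distances on seeing synergistic pairs beside cardiotoxicity genes, and would have you rebuild something that already does its job.

Separation causes trouble when closeness is used to infer harm. Synergistic anticancer pairs without warnings tend to be nearer than antagonistic, flagged pairs to both disease and toxicity genes, so that inference can run backward. Propagation followed by enrichment is more useful for that question, although cardiotoxicity can stay reversed even then. Your values, however, go only to a layout routine. It needs to know whether two sets occupy the same part of the graph, which is exactly what separation describes.

Carry on in the standard way.

1. Fix one STRING version and confidence threshold, such as scores above 400, and use the same graph that the viewer displays.
2. Map the pooled targets, A, and the gene set, B, onto its largest connected component. Remove duplicate identifiers and record anything left out.
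3. For every member of A, find the shortest path to the nearest other member of A. The mean is d_AA. Repeat within B for d_BB. A set with only one member needs an explicit convention.
4. For every member of either set, find the distance to the nearest member of the opposite set, counting shared proteins as zero. Average all these distances to obtain d_AB.
5. Calculate s = d_AB − (d_AA + d_BB)/2. Negative values indicate overlapping neighborhoods, and positive values indicate separated ones.
6. Draw overlapping sets together, and look over a few cases near zero to see which arrangement is easier to read.

So yes, put those pairs in the same panel as the cardiotoxicity set. Their targets really are in that neighborhood, and splitting the picture would hide connections that your users came to see.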